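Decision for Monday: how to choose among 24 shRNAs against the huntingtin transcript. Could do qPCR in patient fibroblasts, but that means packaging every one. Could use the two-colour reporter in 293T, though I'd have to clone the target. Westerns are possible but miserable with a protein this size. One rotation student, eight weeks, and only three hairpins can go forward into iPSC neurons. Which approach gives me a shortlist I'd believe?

I'd use the two-colour reporter to cut 24 to about six, then package only those and choose the final three by qPCR in patient fibroblasts. The reporter is quick, and the fibroblasts show whether a hairpin works on the real transcript at a realistic dose.

Don't clone full-length HTT or string all 24 sites together, as long inserts can make good hairpins look mediocre, especially at sites far from GFP. On Monday, order synthetic fragments of about 400 to 650 bp, each to go directly after the GFP stop codon in its own reporter. Use native stretches where sites cluster. Otherwise, join about six sites per fragment, each with about 30 bases of native flank, though these may fold differently. Leave out the CAG repeat. Allow two weeks for cloning and two for screening, with empty-vector and non-targeting controls for each reporter and a published active hairpin. Include a low hairpin dose, since excess makes everything look good.

In weeks five to seven, transduce at a matched MOI of about 0.3, select, and collect RNA around day seven. Use two primer pairs and two reference genes. Start expanding the fibroblasts now, as they grow slowly, and use the promoter and backbone intended for the neurons.

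Keep week eight for slippage or one western of the finalists on a 3–8% Tris-acetate gel. Nuclear HTT mRNA can make qPCR understate protein knockdown. Choose three healthy cultures whose hairpins have different seeds.

If cloning stalls or plate-scale packaging is routine for you, make all 24 as unconcentrated supernatants and go straight to qPCR.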